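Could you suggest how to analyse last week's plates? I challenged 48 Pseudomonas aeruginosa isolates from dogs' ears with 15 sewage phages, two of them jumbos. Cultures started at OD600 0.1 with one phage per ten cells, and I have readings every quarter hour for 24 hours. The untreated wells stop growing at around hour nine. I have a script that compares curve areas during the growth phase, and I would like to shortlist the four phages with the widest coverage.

Change your script's endpoint before ranking anything, so that it integrates from infection to hour 24. Certain phages leave growth untouched and lyse the culture only after the control has stopped growing. A well that collapses at hour 13 looks resistant at hour nine, so you could discard your broadest candidate.

Divide each infected area by the untreated area for that isolate. Count ratios under 0.8 as hits, provided your control replicates vary by clearly less than that margin. Rank phages by hit count, and note separately when each running area ratio first goes under 0.8. That is your measure of speed.

Then run the old script too, and look at every disagreement for late collapse or early killing with regrowth. Don't assume your jumbos are slow, since the evidence covers very few phages. Curves still dropping against their controls at hour 24 call for a longer pilot.

Pick four with complementary coverage, keeping late lysers eligible. Sequence them to rule out temperate phages, and confirm hits with purified dilutions, trying 0.3% top agar if plaques don't appear.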